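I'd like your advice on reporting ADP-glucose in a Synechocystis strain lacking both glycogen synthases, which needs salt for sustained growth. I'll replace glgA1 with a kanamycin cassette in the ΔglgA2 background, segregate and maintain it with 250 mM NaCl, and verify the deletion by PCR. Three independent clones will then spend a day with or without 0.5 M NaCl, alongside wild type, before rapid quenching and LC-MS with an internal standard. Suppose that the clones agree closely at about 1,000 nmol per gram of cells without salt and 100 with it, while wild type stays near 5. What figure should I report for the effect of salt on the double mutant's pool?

I first wonder what the construction steps select for besides the deletion. Kanamycin drives segregation, but losing the last synthase also favours cells that stop making ADP-glucose, and PCR at glgA1 would not reveal a glgC suppressor. The 250 mM NaCl eases that pressure by letting glucosylglycerol synthesis consume ADP-glucose. More decisively, a clone with little pyrophosphorylase activity would hardly accumulate 200 times the wild-type pool, and three independent suppressors would be unlikely to agree so closely. Suppression is therefore a poor explanation for these numbers.

Next I consider what the salt does during measurement. Carried into the extract, it could suppress ionisation, and a dilute wash could shock salt-grown cells into leaking metabolites. To create this result, either would have to remove about 90% of the signal. A co-eluting internal standard corrects for suppression, rapid quenching leaves little opportunity for a washing loss, and wild type stays near 5 in both media, which argues against any general loss of that size. Salt also changes pellet mass through retained medium, water content and osmolytes, but I would put that at tens of percent at most, far from tenfold.

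Finally, the maintenance salt means that the untreated cells have really undergone salt withdrawal. Their stored glucosylglycerol or carried-over NaCl could delay accumulation, and a day without salt could begin to injure them. Both would tend to lower the salt-free value, so neither would manufacture the contrast. They mainly make the timing and preculture worth stating.

I would report that ADP-glucose was about 90% lower, or tenfold lower, after one day in 0.5 M NaCl than after one day without added salt, at roughly 100 versus 1,000 nmol per gram, in clones maintained at 250 mM NaCl. I would add that the pool remains about 20 times that of wild type, compared with 200 times without salt.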